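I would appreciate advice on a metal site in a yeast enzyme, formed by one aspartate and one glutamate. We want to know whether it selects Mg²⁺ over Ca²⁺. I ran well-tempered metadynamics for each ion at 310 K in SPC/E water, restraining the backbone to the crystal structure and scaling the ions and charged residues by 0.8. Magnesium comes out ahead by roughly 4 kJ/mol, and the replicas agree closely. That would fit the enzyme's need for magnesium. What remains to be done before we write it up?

The essential job is to calibrate each ion separately, because your setup may favor magnesium by around 3 kJ/mol even on plain acetate. Oxygen-bound calcium holds on to more of its charge than magnesium does, and 0.8 can make it bind too feebly. All your replicas share that error.

1. Build a neutral acetate box for each ion. Begin with 0.85 for Ca²⁺ and 0.80 for Mg²⁺, applying the factor to the binding partner as well.

2. Run metadynamics along the distance to the carboxyl carbon and the ion's water count, which otherwise changes slowly. Choose switching radii that yield bulk counts of seven for calcium and six for magnesium.

3. Reweight to obtain the bound and unbound fractions, Pb and Pu. Start with a 0.4 nm cutoff and see how widening it to include solvent-shared pairs affects the answer.

4. Evaluate ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex), with Vu the accessible unbound volume. In dilute solution, log₁₀γ ≈ −0.52z²√I for charge z and ionic strength I.

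5. Aim for the experimental windows of about −2.5 to −7 kJ/mol for calcium and −3.5 to −7 for magnesium. Retune any factor that misses, while checking that distances to oxygen stay close to 0.23 and 0.21 nm, respectively.

6. Transfer the calibrated parameters to the enzyme, biasing hydration and the distances to both carboxyl carbons. Simply deducting 3 kJ/mol per residue is unsafe, as the bias need not be additive.

7. Repeat with another backbone conformation, because slightly wider spacing can cost magnesium a few kJ/mol.

Publish the enzyme and acetate selectivities together, and call the site selective only if it clearly outdoes acetate. A margin of 1–2 kJ/mol settles nothing. The calcium factor has not been validated against protein affinities, so measuring both ions' binding to your enzyme would be the strongest test.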